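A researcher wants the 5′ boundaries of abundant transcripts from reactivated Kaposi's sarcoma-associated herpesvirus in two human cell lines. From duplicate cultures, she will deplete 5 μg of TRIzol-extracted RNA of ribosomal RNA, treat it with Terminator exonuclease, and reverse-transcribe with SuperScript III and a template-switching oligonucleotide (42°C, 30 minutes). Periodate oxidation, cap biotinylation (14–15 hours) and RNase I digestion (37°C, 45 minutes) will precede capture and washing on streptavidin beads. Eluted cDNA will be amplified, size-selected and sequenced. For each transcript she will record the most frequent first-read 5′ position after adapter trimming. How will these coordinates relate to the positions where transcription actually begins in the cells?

What matters is whether the commonest read start comes from a cDNA that reached the original cap. Reactivated KSHV promotes extensive mRNA cleavage through its SOX nuclease, and reverse transcriptase can also stop or switch templates early, so internal ends will be present. To move the recorded coordinate, though, one internal position would have to outnumber the true start after selection. Terminator removes RNA with a 5′ monophosphate, including typical cleavage products. RNase I then cuts RNA that isn't protected by cDNA, separating incomplete cDNAs from the biotinylated cap, and likewise removes unprotected biotinylated 3′ ends. With template switching also favouring capped ends, an internal peak is unlikely to win for an abundant transcript.

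The junction itself deserves a thought. Reverse transcriptase adds a few untemplated Cs, which pair with the oligonucleotide's Gs, and a leftover G in the read can shift an alignment if it happens to match the genome. Trimming the oligonucleotide's Gs and allowing soft clipping deals with most of this. The remaining ambiguity is about a nucleotide, which would matter only for an argument about the exact initiating base.

She also needs the cap to mark initiation, and here it does. KSHV mRNAs are made by host RNA polymerase II in the nucleus and capped on their first nucleotide as they emerge, without acquiring a leader from another RNA. Cytoplasmic recapping of fragments is possible, but is unlikely to rival the main start of a highly expressed transcript.

Her coordinates should therefore match the dominant transcription start sites in each cell line, usually exactly or within a nucleotide or so, with no substantial systematic displacement. Where a promoter initiates across several neighbouring bases, the recorded position will represent the most prominent start in that cluster among the accumulated RNA.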